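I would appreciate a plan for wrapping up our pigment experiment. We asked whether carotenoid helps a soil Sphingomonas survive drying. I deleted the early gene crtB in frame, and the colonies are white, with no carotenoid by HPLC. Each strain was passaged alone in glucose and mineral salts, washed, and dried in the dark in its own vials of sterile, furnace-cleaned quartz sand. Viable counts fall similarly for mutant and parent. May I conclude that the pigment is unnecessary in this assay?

Yes, provided the counts are precise enough. An early deletion leaves doubt when a host, neighboring microbes or an organic substrate could hand the mutant an intermediate for its remaining enzymes to finish. Your strains grew separately on glucose and salts and were dried on clean quartz. Nothing there supplies a carotenoid intermediate, so the crtB mutant is a fair test of life without the pigment. You need no further mutants.

First, calculate log survival for each vial as log10(final count / starting count). Average vials from the same starter culture, so that independent cultures are your replicates.

Second, estimate the difference between mutant and parent with a confidence interval. Check that it excludes the smallest survival loss you would consider meaningful. If it is too wide, add independent cultures.

Third, confirm that drying killed enough cells to reveal a benefit while leaving counts above the detection limit.

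If those checks hold, report that the carotenoid is dispensable for surviving drying on sterile sand in the dark, and keep the claim to those conditions.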